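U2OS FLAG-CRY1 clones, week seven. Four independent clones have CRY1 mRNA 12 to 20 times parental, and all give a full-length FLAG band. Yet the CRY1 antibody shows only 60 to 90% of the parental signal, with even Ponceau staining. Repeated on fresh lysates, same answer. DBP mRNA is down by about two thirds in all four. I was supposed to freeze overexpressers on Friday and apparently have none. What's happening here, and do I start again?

Don't start again, and freeze all four on Friday. Full-length FLAG protein and reduced DBP in four independent clones strongly suggest working FLAG-CRY1. Judge these clones by target repression, without requiring more total protein.

My best bet is feedback. CRY1 inhibits CLOCK-BMAL1, reducing both endogenous CRY1 and the PER proteins that protect CRY1 from degradation. Tagged protein can therefore replace endogenous protein and leave the total below parental, despite abundant mRNA. Faster turnover is plausible but unproven, and would take a cycloheximide chase to confirm.

The next possibility is that your antibody sees the tagged protein poorly. Check whether its epitope is next to the tag or, if the cDNA is mouse, differs between species. If so, use an antibody against another, conserved region. Sampling could also contribute, since parental cells may be near their CRY1 peak after a medium change. Harvesting every four hours from 24 to 48 hours after synchronizing with 100 nM dexamethasone would give a fairer comparison.

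I'd first blot for PER1 and PER2, which should fall, and BMAL1, which should rise. A long run on a 7.5% gel may separate the two CRY1 forms, particularly with 3xFLAG, and show a weakened endogenous band. Alongside, run qPCR with primers in a UTR absent from your construct, where reduced endogenous CRY1 would confirm the feedback. Include an empty-vector line if you have one, to check that selection alone doesn't lower DBP.

If the antibody remains in doubt, do a FLAG pulldown from one clone and parental cells, blotting input, unbound and eluate with both antibodies. Elute with FLAG peptide to keep heavy chain out of the way. A strong FLAG band with little CRY1 signal in the eluate points to the antibody, while a strong signal with both supports replacement.

If total CRY1 really is at or below parental, you have useful constitutive expression lines and should describe them as having increased CRY1 activity, without implying increased abundance. Only if you need a large protein excess would I make a doxycycline-inducible line and try brief induction, keeping these going in the meantime.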